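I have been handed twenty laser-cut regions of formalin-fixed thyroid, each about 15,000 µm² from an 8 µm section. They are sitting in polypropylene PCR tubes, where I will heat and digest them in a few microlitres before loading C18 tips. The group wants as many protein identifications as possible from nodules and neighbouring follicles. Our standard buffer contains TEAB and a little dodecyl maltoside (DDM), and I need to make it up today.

Does the DDM belong here? If I were using droplets hanging from a Teflon chip, I would start with 13 µL of plain 25 mM TEAB. There is probably little adsorption to prevent there, and adding DDM can lower identifications, although labs disagree and it needs checking locally.

My samples, however, stay in polypropylene throughout. Those walls take up scarce protein, which is exactly the loss DDM limits. I will make our standard buffer, detergent included, check the yield on a spare region alongside a blank, and process all twenty.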